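Read hastily, a cloudy spot with no plaques says that a phage cannot reproduce on a bacterial isolate. Sometimes it can, as rising phage numbers in broth reveal. A plaque, the visible hole in a bacterial lawn, needs successive infections to travel through agar as well.

In cryo-electron microscopy, the diffraction signal used to judge how many motor proteins coat a microtubule needs them to sit in orderly rows. Floppy motors can be plentiful and barely register. In both cases, the assay asks more than the investigator does.

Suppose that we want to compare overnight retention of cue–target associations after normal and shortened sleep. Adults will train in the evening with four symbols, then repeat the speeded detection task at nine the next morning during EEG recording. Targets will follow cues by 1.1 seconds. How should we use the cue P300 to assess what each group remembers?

Memory would here be inferred from a response that may also require putting it to work, and a failure at that later stage looks like a failure at the earlier one. Retention stands where phage reproduction and motor binding stood. The additional demand, like spread or order, is probably preparation for the target. Tired people may remember perfectly but prepare less often, so we could report forgetting where there was none.

Evidence that the P300 tracks trial-by-trial cue use is mixed across laboratories, so test it in each group. Pair each low-probability trial with an unused high-probability trial from the same person, matching response times within 5, 10 and 15 ms in turn. Also contrast the fastest and slowest thirds of high-probability trials. If the matched difference vanishes while the speed contrast resembles the unmatched effect, report the P300 as cue use. Assess retention by having participants choose which symbols predicted the target.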